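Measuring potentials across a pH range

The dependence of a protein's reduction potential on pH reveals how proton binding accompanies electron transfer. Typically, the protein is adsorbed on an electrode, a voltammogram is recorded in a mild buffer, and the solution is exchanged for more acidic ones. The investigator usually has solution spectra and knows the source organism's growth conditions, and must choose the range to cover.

The usable range belongs to the protein and surface together. Neither solution stability nor an acidic habitat guarantees it, because an adsorbed protein may lose its response irreversibly under conditions that leave the dissolved form intact. It appears to remain attached in an altered structure. This mechanism rests on limited evidence, and some proteins are unaffected, so each pairing needs testing.

Obtain indispensable data where the wave is stable. Next, approach harsher conditions in small increments, taking a newly prepared film to each pH and then back to the original buffer. Calculate

recovery = final peak area / initial peak area,

using baseline-subtracted peaks at one scan rate. A control subjected to the same exchanges at constant pH accounts for ordinary film loss. Accept only pH values at which the wave stays well defined and recovery matches the control. A collapsed wave yields no trustworthy midpoint, and an unrecovered film must be replaced.

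If loss persists beneath a dialysis membrane and with added salt, while solution spectra remain normal, suspect the surface. Surface infrared spectroscopy can then show whether protein is still present.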